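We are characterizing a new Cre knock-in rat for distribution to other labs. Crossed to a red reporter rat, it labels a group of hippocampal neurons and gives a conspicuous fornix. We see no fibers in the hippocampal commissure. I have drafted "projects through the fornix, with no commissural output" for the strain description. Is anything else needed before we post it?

Yes, the second half needs its own test. A reporter bright enough for the tightly packed fornix can still leave a sparse pathway invisible. Whether yours does is unknown, so check directly. Deliver a high-expression Cre-dependent GFP AAV to one hippocampus, with generous coverage in some rats, and allow three to four weeks. Verify that green somata are red too and lie on that side alone. Then examine serial sections of the other hippocampus along with the commissure, since incoming branches will now stand out. Meanwhile, describe commissural output as undetermined.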